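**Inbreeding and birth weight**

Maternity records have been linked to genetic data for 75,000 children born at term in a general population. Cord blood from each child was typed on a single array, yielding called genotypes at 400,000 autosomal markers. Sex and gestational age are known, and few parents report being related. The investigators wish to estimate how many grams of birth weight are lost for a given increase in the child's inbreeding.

Measure inbreeding as F_ROH: the combined length of runs of homozygosity above 1.5 Mb, divided by 3,000 Mb. Regress weight on it, controlling for sex, gestational age and at least ten principal components.

These runs mark where rare recessive alleles, the likely cause, are paired. The simpler F_UNI includes random homozygosity of common alleles, an error that reduces its slope to approximately var(F_ROH)/var(F_UNI) of the F_ROH value. Outbred samples are affected most, and enrolling more children does not help. As published findings conflict, confirm that F_ROH holds most of the association in a joint fit.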